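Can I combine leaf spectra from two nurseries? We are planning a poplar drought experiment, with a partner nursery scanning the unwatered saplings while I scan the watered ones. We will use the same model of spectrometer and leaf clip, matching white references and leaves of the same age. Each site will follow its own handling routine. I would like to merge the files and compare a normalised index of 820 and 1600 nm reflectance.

Ask your partner which side of the leaf they put against the probe. If you use opposite sides, face and treatment will be completely confounded. In durum wheat flag leaves, the lower face gives a wetter value on 1600 nm indices than the upper face of the very same leaf. My own hunch is that the two sides differ in structure or composition, and I wouldn't bet on poplar matching wheat in either size or direction.

Have each nursery scan both faces of about 20 leaves. Calculate (R820 − R1600)/(R820 + R1600), and also fit PROSPECT 5 to each spectrum for equivalent water thickness. For each measure, set the average within-leaf difference beside the watered-versus-unwatered difference. If it amounts to a meaningful share, that measure cannot tolerate mixed faces.

Equivalent water thickness distinguishes water regimes in durum with no detectable face effect. If it does so in your poplars, use it whenever a batch arrives with the side unknown.

For the main experiment, agree now on upper faces at both nurseries, and put the face in every filename.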